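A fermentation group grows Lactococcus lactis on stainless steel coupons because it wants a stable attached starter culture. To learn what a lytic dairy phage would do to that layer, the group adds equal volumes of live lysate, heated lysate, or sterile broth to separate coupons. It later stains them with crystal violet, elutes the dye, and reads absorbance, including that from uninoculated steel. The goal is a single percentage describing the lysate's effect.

Each reading combines dye held by steel with dye held by biomass. Subtracting the uninoculated reading and averaging within one experiment gives P for live lysate, H for heated lysate, and U for broth.

Broth reproduces the added volume and handling, so U represents ordinary growth. Let live lysate multiply that growth by a, and heated lysate by b:

P = aU and H = bU.

The tempting ratio is therefore P/H = a/b, which equals the desired a only if b = 1. Destroying infectivity does not guarantee this, because heated lysate can increase biofilm. When b exceeds one, gains shrink and losses swell. When 1 < a < b, a gain appears as a loss. Nor can we treat b as a shared background that cancels, since its cause is unknown and live lysate may lack it.

Solving directly gives a = P/U, so report 100 × (P − U) / U. Report the heated treatment separately as 100 × (H − U) / U.

Findings differ among laboratories and may not extend to lactococci on steel. Estimate b = H/U in each independent experiment to find out.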